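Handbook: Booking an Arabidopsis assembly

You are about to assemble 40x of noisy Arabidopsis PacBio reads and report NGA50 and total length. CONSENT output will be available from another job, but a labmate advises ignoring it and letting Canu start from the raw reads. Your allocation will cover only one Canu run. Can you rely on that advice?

Yes. Starting from raw reads restores full assembly length and avoids the contiguity loss that comes with the CONSENT shortcut.

1. Set the CONSENT file aside. Using it in place of Canu's correction costs about a third of an Arabidopsis assembly and makes NGA50 over ten times smaller.
2. Book enough time for correction, trimming and assembly, because Canu will perform all three.
3. Declare the input as uncorrected, so that no stage is skipped, by submitting `canu -p plant -d plant_asm genomeSize=135m -pacbio subreads.fastq.gz`.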